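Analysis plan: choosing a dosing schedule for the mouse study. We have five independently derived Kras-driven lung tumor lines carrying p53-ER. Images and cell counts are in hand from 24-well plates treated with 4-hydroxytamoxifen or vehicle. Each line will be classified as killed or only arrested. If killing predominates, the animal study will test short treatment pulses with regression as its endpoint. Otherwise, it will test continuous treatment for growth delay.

Classification will await 3D data. Lines of this kind can merely arrest on plastic, although restored p53 also causes apoptosis in Matrigel and in tumors. The existing images could therefore select the wrong schedule.

**Primary experiment.** Each line will grow for 48 hours embedded in 3:2 Matrigel and medium, then receive 100 nM 4-hydroxytamoxifen or vehicle daily. Matched monolayers will serve as comparisons. Cells without the fusion will control for toxicity in both formats.

**Outcomes.** At 72 hours, intact gels will receive calcein AM and ethidium homodimer. We will calculate dead / (live + dead) across several focal planes. Parallel wells will supply cleaved caspase-3 and EdU measurements.

**Decision rule.** A line counts as apoptotic if dead fraction and caspase staining both exceed vehicle in 3D, with death extending beyond large colony centers. It may also arrest.

**Limits.** Findings on culture format differ among laboratories, so we will check and report both formats for every line. Culture cannot predict how much tumors will shrink. A pilot with tumor TUNEL and Ki67 staining will precede the final schedule.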